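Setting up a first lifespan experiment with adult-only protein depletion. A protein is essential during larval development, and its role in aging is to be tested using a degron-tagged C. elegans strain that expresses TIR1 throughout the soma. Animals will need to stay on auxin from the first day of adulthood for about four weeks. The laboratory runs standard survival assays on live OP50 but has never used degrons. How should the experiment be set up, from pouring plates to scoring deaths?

Raise the worms without auxin, then run your usual survival assay on 1 mM auxin from day 1 of adulthood. I'd start with K-NAA, which is water soluble and more light stable than IAA. They can give different phenotypes and neither is consistently better, so pilot IAA alongside, with ethanol-matched controls, especially before trusting a weak or negative result.

- Add filter-sterilized K-NAA to NGM cooled to about 55°C, and pour controls from the same batch. Store plates dark at 4°C and pour every two weeks.
- Seed all plates with fresh, 5 to 10 times concentrated OP50, since auxin can thin lawns and food affects lifespan.
- Compare the degron strain and the TIR1-only parent, each with and without auxin, because auxin and the tag can each affect lifespan.
- Synchronize by timed egg lay at 20°C. Use about 120 adults per condition across four plates, with three independent replicates.
- Transfer daily during egg laying, then two or three times weekly. Skip FUdR unless bagging is severe.
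- Score blind every day or two, counting worms unresponsive to touch as dead. Censor bagged, ruptured and missing animals, and compare Kaplan-Meier curves by log-rank test.

Before committing, confirm depletion by fluorescence or western blot after 24 hours, and plan spare plates to recheck in older adults. Try 4 mM if it's incomplete, but check the lawns, which can be thinner on ethanol-dissolved IAA or NAA than on K-NAA. If the strain is sick without auxin, suspect basal degradation and switch to TIR1(F79G) with about 5 µM 5-Ph-IAA.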